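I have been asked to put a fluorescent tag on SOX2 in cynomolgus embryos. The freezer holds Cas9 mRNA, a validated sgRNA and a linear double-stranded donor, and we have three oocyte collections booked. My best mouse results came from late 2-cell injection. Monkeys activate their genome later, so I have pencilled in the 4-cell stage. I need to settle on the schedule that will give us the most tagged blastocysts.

I should inject zygotes, once two pronuclei are visible. The mouse 2-cell advantage does not appear to carry over, and chasing genome activation makes things worse: monkey knock-in falls sharply at two cells and further at four. For extra yield, I will add CasRx mRNA at 100 ng/µl and three POLQ guides at 50 ng/µl each, briefly suppressing the end joining that competes with my donor. The stage evidence is narrow, so I can test later injection, but I will switch only if it beats zygotes from the same collections.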